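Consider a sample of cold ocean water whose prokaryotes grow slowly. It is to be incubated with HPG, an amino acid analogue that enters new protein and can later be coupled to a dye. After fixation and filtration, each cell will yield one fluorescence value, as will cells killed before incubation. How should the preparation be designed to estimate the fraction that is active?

Measured brightness is clicked dye plus background. A cell counts only above the killed-control threshold, so detection calls for strong labelling and, probably because it masks faint cells, low background.

Take labelling first. Standard azide reveals only about half as many active Southern Ocean cells as picolyl azide with copper protectant. Then take background, which in aged seawater doubles with agarose applied before clicking and falls roughly threefold on glass.

The sequence follows: click unembedded filters with the entire picolyl formulation, dry them cell-side down on slides coated with 3% gelatine, peel, and count.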